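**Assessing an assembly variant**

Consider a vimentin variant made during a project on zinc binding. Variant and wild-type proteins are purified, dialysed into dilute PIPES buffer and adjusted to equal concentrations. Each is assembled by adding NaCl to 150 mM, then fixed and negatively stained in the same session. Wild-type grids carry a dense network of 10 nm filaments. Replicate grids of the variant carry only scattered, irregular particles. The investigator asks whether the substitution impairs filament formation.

A hasty report might dismiss the sparse grids as a preparation artefact and so overlook a real defect. That suspicion is justified when zinc drives assembly, because the resulting bundles can be plentiful in solution yet largely missing from grids. Such reactions must be assembled on glass and inspected, unwashed, with a light microscope. In this example, however, the only salt added was NaCl. Zinc motivated the project but never entered the reaction. The expected product is the individual filament, for which negative staining is appropriate, and the wild-type sample shows that the preparation worked.

The ordinary interpretation therefore stands: the variant forms filaments poorly under these conditions. To document this, collect images from systematically chosen fields and compare filament abundance and morphology. Check on a gel that the variant is intact, and repeat with a second purification. As a routine complement, centrifuge both reactions for 30 minutes at 100,000 × g and compare soluble and pelleted protein, remembering that aggregates also sediment. How the variant responds to zinc remains a separate question.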